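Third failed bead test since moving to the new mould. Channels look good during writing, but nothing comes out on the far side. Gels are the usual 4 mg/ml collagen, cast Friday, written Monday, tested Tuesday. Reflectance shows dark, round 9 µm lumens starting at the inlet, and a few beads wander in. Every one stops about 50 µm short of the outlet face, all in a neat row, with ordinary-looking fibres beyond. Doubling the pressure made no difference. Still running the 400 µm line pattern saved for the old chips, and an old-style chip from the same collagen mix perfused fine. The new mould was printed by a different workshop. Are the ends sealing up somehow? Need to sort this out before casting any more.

The ends most likely were never cut. A neat row of stops with normal fibres beyond suggests that the new gel is about 450 µm across, so your 400 µm pattern falls short.

Measure a failed chip from gel face to gel face, along with its lumen length. Lumens of 400 µm confirm it. If they're nearer 350 µm, check the pattern's starting position and whether the scan field clips it.

Extend the lines to overshoot both faces by 25–50 µm, about 500–550 µm in total, overlapping tiles if needed. Try cutting through the last stretch on an existing chip and repeating the bead test at normal pressure, which may rescue it too.

You can keep the mould, but measure each cavity and size the pattern for the widest.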